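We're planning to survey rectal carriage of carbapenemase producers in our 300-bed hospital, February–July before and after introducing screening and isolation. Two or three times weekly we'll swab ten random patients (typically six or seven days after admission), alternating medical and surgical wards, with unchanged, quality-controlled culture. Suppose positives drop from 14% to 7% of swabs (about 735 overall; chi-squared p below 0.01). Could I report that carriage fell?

With similarly sized periods, you would be comparing roughly 51 positives with 26. Some patients could be swabbed repeatedly, so it is worth asking whether a few long-staying carriers could supply that gap. Drawing 20 to 30 patients weekly from 300 beds gives each at most about a 10% chance per week. A carrier staying two months would average less than one swab, and one staying all six months only about two. That falls far short of 25 extra positives. Clustering, including within wards, would have to inflate the variance roughly 2.5-fold to lift p above 0.05, which is unlikely with such sparse sampling unless one ward outbreak supplied most positives.

The sampled populations also need to match. Season, culture method, ward alternation and time since admission are alike, so imperfect swab sensitivity should affect both periods proportionally. Isolation would produce a false fall if it removed known carriers from the draw, but nothing you describe excludes them. Just keep them eligible wherever they are nursed.

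Yes, you could report that detected rectal carriage among medical and surgical inpatients fell from 14% to 7%, a drop of seven percentage points (roughly 3 to 11 at 95% confidence). Give the numbers of swabs, patients and sessions per period, since your full schedule would yield over 1,000 swabs rather than 735. Describe the fall as following the introduction of screening and isolation, because a before-and-after comparison alone cannot establish that they caused it.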